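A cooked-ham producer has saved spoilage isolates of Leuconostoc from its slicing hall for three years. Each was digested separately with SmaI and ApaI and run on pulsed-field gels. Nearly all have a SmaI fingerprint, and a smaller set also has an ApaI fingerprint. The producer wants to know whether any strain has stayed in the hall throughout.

Consider how an isolate acquires two fingerprints. Each enzyme must cut its DNA, and resistance to cutting can be inherited. Suppose strain i contributes n(i) isolates, each yielding both patterns with probability q(i). Its share of the complete records is approximately

n(i)q(i) / Σ n(j)q(j).

Random mishaps make q equal across strains, so it cancels. Inherited resistance makes q zero for one strain, which then vanishes however abundant or long-lived it is. This happens with ApaI in some Listeria innocua clones. Whether it happens here needs checking.

It follows that inclusion should depend only on the enzyme that works throughout, so cluster every acceptable SmaI pattern. Repeat each failed ApaI digest once from a fresh plug, beside a control known to cut. If the control cuts, that plug digests with SmaI and ApaI fails again, define the type as its SmaI pattern plus "ApaI non-typeable".

The argument predicts that inherited failures will follow types across runs, so tabulate them both ways. Then look for recurrence over a preset interval, such as six months. Sequence representatives of groups resting on one enzyme, since unrelated strains can both have q equal to zero.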